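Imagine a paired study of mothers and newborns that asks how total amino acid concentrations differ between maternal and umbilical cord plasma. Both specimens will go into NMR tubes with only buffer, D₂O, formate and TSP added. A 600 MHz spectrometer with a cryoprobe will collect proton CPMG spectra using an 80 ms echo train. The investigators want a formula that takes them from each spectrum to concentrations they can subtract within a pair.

Both specimens still contain their protein, and not necessarily the same amount. Protein interaction broadens amino acid peaks and can remove up to half their CPMG signal, so a raw difference mixes physiology with measurement loss.

A shortened T₂ makes a signal fade faster during the echoes and also widens its line. Added width therefore indicates how much area has gone. Treat the observed full width at half height as a sum:

Observed width = protein-free width + shim contribution + protein contribution

A well-shimmed standard without protein, run under the same conditions, supplies the first term. Formate's width in the specimen minus its width in that standard supplies the second. Solve for the third, P, in Hz. At these settings, the empirical conversion is:

Total = apparent concentration × (0.567P + 0.9984)

The apparent concentration can be referenced to formate, but albumin's suppression of TSP rules that compound out. The result is good to roughly 10% for resolved peaks, while absent or crowded ones require a different assay. Convert the mother's and the baby's values separately, and only then subtract.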